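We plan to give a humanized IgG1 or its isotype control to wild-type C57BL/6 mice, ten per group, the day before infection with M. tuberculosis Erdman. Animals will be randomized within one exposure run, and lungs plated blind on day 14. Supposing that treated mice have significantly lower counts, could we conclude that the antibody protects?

Most people would ask about unequal inocula, but randomizing within one run takes care of systematic differences there.

The pairing of something humanized with an early harvest is more interesting, because engineered hosts can supply effects that get credited to the experiment. Certain Bacillus production strains, for instance, carry old vector DNA and can test positive for a plasmid they never received. In tuberculosis work, mice with humanized Fcγ receptors can have unusually low lung counts at two weeks, which is why they are better dosed twice and read at three.

That problem requires an altered host running on a borrowed schedule. In your plan only the antibody is humanized. The recipients are the very mice in which two weeks is an established endpoint. Keep day 14, compare log-transformed counts, and report a clear reduction as evidence that the antibody lowers early lung burden in C57BL/6 mice.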